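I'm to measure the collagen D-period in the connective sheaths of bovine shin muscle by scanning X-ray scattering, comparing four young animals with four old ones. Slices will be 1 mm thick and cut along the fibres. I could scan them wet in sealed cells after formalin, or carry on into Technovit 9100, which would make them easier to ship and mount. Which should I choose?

The second route puts more chemistry between the animal and a length that I want to call native. Every bath is a chance for material to move, even after fixation. Fixed sturgeon sperm heads swell in the routine stain Diff-Quik, for no established reason, and so measure too large.

My equivalent of the stain is the resin. I'd have bet on tough collagen withstanding it, but I could come home with no period to measure, or mistake missing signal for degraded sheaths.

The evidence, though slender, is that Technovit 9100 can abolish collagen peaks entirely, while the delicate myofilament peaks survive at about 1.4 times their native q. I couldn't have deduced that: the mechanism is unknown, and ethanol alone removes the muscle peaks instead.

So I'll use formalin alone, with an unprocessed slice from the same source as a reference. I'll fit the fifth and sixth collagen orders, since the third can overlap muscle peaks, and calculate D = 2πn/q for order n, expecting 64–67 nm.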